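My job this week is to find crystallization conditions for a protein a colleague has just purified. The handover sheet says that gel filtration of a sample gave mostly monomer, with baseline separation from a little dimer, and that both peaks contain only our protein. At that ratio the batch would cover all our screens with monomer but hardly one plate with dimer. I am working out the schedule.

I should age part of this batch and separate it only when the plates are ready. The shortage of dimer may be temporary, because slow association can make it the larger peak within a few days.

So 40% stays at 4 °C, at several mg/mL to encourage association. I'll fractionate the remainder now, omit the valley, set drops and snap-freeze what is left.

For at least three days I'll inject an equal sample of the reserve daily and plot D/(M + D), using the dimer and monomer areas. A curve that has flattened is my cue for the preparative run. A rising void peak or shrinking total area means I stop waiting. Both pools then go directly into the same screens, matched for mass concentration and temperature.

I'll also reinject each pool after one and three days. If they regenerate each other, I must resist merging them. It would mean that every later tray needs newly separated or promptly frozen protein, since just one form may crystallize, and only briefly. This approach has little evidence behind it, so I won't presume that dimer wins.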